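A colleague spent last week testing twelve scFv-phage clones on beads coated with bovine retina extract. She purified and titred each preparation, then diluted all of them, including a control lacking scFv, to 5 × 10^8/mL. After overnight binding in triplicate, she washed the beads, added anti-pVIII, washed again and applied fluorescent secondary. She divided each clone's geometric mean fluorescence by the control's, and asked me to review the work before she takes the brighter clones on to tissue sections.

Every well received the same concentration of phage, including the control. That settles whether her early wash is a concern.

Washing before anti-pVIII can mislead when supernatants have unknown, widely differing titres. More phage stick nonspecifically in the richer wells, those phage get stained, and a productive clone can cross a shared threshold without recognising anything. In such a screen, leaving free phage present during primary staining can level the background, probably because they take up excess antibody.

Here, differences in yield were removed before the phage met the beads. Her control measures background at exactly the concentration used for every clone, so none can look brighter merely because its culture produced more. Changing the staining order would have no titre differences to even out, and competition for antibody might dim real binders.

Her washes and her calculation should stand. She should take forward the clones that sit consistently above the control across replicates. Brightness still depends on antigen abundance and scFv display, so the ratios do not rank affinity, and the sections are the right next test.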